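A worm that stays uninfected after a dose of thawed microsporidian spores is easily labelled resistant. Yet fresh spores of the parasite may infect it. Storage probably weakens them, through freezing or ageing, although they still infect highly susceptible controls. More generally, a standard handling step can make a real activity seem absent.

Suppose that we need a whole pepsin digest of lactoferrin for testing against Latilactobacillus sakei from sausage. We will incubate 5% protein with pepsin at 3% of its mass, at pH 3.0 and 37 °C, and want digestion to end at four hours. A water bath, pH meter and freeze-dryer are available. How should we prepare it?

Ending the reaction means disabling one component while sparing the rest, and temperature can damage more than its intended target. The customary 15 minutes at 80 °C could put our digest in the position of the stored spores, with the bacterium appearing less susceptible than it is.

That heating can reduce antibacterial potency about twentyfold relative to a pH stop. The mechanism is unproven, but lactoferricin's stability does not extend automatically to a mixture whose activity may lie in other fragments.

At four hours, therefore, stir in 1 M NaOH gradually until the pH remains at 8.0, which inactivates pepsin. Freeze-dry the entire hydrolysate, and assay it beside undigested lactoferrin and an enzyme blank containing the same salt.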